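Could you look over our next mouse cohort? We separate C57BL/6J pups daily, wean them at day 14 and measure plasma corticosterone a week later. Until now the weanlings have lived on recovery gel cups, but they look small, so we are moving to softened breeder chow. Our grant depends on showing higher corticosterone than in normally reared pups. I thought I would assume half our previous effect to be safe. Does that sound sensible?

Halving is not safe, because the rise could disappear. Softened complete chow can leave weight and corticosterone near control values. Gels low in protein and lacking vitamins can reduce weight and raise corticosterone, so your earlier effect may partly reflect malnutrition. Check your gel's composition sheet. Since the evidence is thin, pilot several litters each of normally reared controls, separated pups on gel and separated pups on chow. If chow gives almost no rise, consider behavior or stress reactivity instead. If you need elevated resting corticosterone, keep gel, set growth-based humane endpoints and report combined separation and nutritional stress.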